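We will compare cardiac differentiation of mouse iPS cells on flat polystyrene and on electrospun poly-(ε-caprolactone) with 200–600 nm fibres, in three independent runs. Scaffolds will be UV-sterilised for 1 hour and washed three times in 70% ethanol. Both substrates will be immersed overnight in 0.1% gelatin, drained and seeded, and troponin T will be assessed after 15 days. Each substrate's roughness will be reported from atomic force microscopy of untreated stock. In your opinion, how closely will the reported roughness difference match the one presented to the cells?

Let's follow the surface from the stock we measure to the one the cells touch. An hour of UV may oxidise the polymer slightly, but should not reshape it unless the lamp warms it towards its melting point near 60 °C. Ethanol at 70% wets poly-(ε-caprolactone) without dissolving it, so the fibres come through both steps.

Could the gelatin bury them? At 0.1% it is too dilute to set, so it either drains away, adsorbs or stays dissolved in the pores. The adsorbed layer is roughly a few nanometres thick, whereas masking 200–600 nm fibres would take something like a hundred. Even if all the trapped solution dried in place, its protein would fill only about a thousandth of the pore volume. In medium, the loose gelatin diffuses away and serum proteins add another thin film. Hydrolysis is negligible over 15 days, although the cells will gradually add their own matrix.

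We should therefore expect the reported difference to match the one at seeding closely. Coating may shift the polystyrene's nanometre roughness noticeably in relative terms, but the scaffold should remain rougher by something like hundreds of nanometres. We simply label the values as measured on uncoated stock.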